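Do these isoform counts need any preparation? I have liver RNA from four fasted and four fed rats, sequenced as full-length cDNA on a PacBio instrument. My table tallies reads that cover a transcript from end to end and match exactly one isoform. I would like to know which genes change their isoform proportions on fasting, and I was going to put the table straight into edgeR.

**Best answer:** Go ahead. Preparation matters when reads fit several isoforms, which adds noise to estimated counts. Then edgeR, limma and DEXSeq benefit from dividing each transcript's counts by its quantification overdispersion, although satuRn should still get raw estimates. Each of your reads identifies one isoform, so there is no assignment noise to remove. Run filterByExpr, normLibSizes, glmQLFit and diffSplice on the counts as they are, using edgeR 4.6 or later. Experience with these tests varies between labs, so check that your P-value histogram is flat apart from a peak near zero.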